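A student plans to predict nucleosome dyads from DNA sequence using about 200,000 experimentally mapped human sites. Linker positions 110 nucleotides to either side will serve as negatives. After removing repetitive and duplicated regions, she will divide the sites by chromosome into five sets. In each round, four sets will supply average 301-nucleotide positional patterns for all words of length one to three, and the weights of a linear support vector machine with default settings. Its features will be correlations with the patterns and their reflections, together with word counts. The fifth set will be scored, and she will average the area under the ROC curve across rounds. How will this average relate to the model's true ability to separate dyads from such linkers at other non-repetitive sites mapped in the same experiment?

I imagine one stretch of DNA wrapped around its histones, then cut, sequenced and assigned a dyad. If a nuclease did the mapping, its sequence preferences could mark that assignment, and a position 110 nucleotides away might sometimes lie under a neighbouring nucleosome. Could the model be learning those features? It could, but the other sites from this experiment went through the same handling and have the same kind of labels. Even a large effect would matter for transfer to another mapping method without biasing the estimate requested here.

Next I follow that stretch into the analysis. Its 301-nucleotide window shares 191 nucleotides with each linker window, and may overlap neighbouring sites too. That would worry me if the windows were split at random. Here they all travel with their chromosome into one set, and repeats and duplications have been removed, so little near-identical sequence can cross into training.

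When its turn comes to be scored, this DNA has contributed to neither the average patterns nor the weights. Training sites do contribute to the patterns they are correlated with, which could make the fitted weights slightly suboptimal, but the held-out score would honestly reflect that. Default settings also leave no opportunity for tuning on the test set.

I therefore expect the average AUC to be an essentially unbiased estimate of performance at other non-repetitive sites from the same experiment. It may be very slightly pessimistic for a final model trained on everything, but with about 160,000 training sites per round, that gap should be negligible.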